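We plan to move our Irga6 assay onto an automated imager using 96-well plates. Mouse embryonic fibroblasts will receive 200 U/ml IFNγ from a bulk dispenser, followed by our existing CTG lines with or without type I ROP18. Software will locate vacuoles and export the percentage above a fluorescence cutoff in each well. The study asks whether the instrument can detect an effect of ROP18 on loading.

The dispenser gives every well 200 U/ml, a dose at which this pairing of parasite and host shows no detectable ROP18-dependent fall in Irga6. The fall appears only below about 3 U/ml. A perfectly good imager could therefore fail the evaluation, however many wells it read. The exported percentage adds a second weakness, because it ignores dimming among vacuoles that stay above the cutoff.

**Plate layout.** We will assign wells to 0.3, 1, 3 and 200 U/ml. Each dose will include CTG with active ROP18, kinase-dead ROP18-D394A and empty vector on the same plate. The primary dose will be 0.3 U/ml, where the biological difference is largest.

**Acquisition.** Exposure will be set on control wells to avoid saturation and held fixed across lines within a dose. Vacuoles will be located through a parasite marker, so that those with little Irga6 are retained.

**Signal check.** Before comparing lines, we will confirm that control loading at the primary dose is measurable above background. Only if it is too faint will we substitute the lowest dose that gives a usable signal.

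**Outcomes.** The software will export mean Irga6 intensity in a band around each vacuole, minus local background. About 40 vacuoles per condition is workable, and we will keep all additional valid ones. The percentage above the cutoff will accompany each intensity distribution.

**Comparison.** We will summarize intensity for each line and dose, then compare active ROP18 with each control across independently prepared plates. The 200 U/ml wells will be reported for continuity with our routine assay, and similarity among them will not count against the instrument.

**Decision.** We will adopt the imager if it reproducibly resolves lower intensity for active ROP18 than for both controls at the primary dose.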